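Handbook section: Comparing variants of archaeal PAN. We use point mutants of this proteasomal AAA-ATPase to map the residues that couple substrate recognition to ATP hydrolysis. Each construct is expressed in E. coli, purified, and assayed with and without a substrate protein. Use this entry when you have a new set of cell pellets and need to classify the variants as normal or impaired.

1. Halve every pellet before lysis, including wild type. Variants respond differently to missing nucleotide, so one shared protocol can create or conceal defects.
2. Purify one half without added nucleotide and the other with 1 mM ADP throughout, changing nothing else. Brief ATP exposure afterwards cannot be trusted to erase this history.
3. Equalise final ADP across assays, because carryover can inhibit hydrolysis.
4. Report both results against similarly purified wild type. Defects appearing in both are more convincing.

Pilot this with PAN first, since the evidence comes from one enzyme.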